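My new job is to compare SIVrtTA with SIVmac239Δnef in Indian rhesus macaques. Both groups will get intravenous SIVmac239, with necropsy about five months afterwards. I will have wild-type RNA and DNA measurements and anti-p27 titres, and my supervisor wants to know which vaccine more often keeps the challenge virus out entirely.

Ordinarily I would count PCR-negative, unboosted animals, but that may overstate sterilising immunity. Node CD8+ T cells respond to challenge-specific Nef even among such animals. Protected SIVrtTA spleens can also stain for Nef, on anecdotal evidence only, whereas Δnef spleens look uninfected. Both traces probably mark suppressed or cleared infection, though background could contribute.

I will test nodes for Nef responses and spleens for Nef protein, blind, against unchallenged animals matched for vaccine and time since vaccination. Until then, I will compare the vaccines only on protection from overt infection.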